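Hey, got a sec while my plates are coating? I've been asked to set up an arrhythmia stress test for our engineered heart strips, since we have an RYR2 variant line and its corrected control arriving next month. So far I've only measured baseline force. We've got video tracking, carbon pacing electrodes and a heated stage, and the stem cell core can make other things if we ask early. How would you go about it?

I'd use fast pacing followed by a pause, with and without isoprenaline, and count aftercontractions. Assuming a typical gain-of-function CPVT variant, this loads the sarcoplasmic reticulum and provokes spontaneous calcium release.

Equilibrate strips at 37°C in Tyrode's with 1.8 mM calcium. Use biphasic pulses of about 4 ms at 1.5 times capture threshold. Record a minute unpaced, then pace for 30 seconds each at 1, 2 and 3 Hz, as capture allows, with 30 second pauses. Repeat after five minutes in fresh 100 nM isoprenaline, filming at around 100 frames per second. If both lines stay quiet, try 1 µM isoprenaline and 3 mM calcium. If spontaneous beating fills the pauses, about 300 nM ivabradine can slow it.

Make the proportion of strips with aftercontractions or ectopic runs your main endpoint, defined beforehand and scored blind. Aim for six strips per line from each of three differentiations, then test rescue with dantrolene or flecainide at a few micromolar. Recheck capture with flecainide, since it reduces excitability.

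Video misses calcium release too small to move the posts, so ask the core now about putting GCaMP in both lines, and for spare cells from every batch. Sparse cultures loaded with Cal-520 are a quicker fallback and better for seeing calcium waves, while MEA monolayers suit larger drug comparisons.

This month, rehearse on your current strips to find the strongest challenge that healthy tissue tolerates, changing the bath between runs to clear electrode byproducts. Also ask which variant is coming, because loss-of-function variants may look quiet here and need a burst, pause and premature stimulus instead.

If everything stays negative, remember that isoprenaline bypasses sympathetic neurons. KCNH2 variants can make these hyperactive, though that's uncertain for RYR2. To check, ask the core for sympathetic organoids from both lines to fuse to your strips, allowing about twelve weeks. Activate them with 30 µM nicotine under 100 nM atropine, and score the first 30 seconds unpaced.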